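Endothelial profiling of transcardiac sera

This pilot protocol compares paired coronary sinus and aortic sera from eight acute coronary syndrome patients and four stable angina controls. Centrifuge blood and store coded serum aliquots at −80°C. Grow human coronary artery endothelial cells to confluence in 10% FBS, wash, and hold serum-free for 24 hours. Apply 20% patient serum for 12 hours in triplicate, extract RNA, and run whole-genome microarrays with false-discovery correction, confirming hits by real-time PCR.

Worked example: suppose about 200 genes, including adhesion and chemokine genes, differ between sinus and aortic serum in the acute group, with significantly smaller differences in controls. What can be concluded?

Let's begin with what the array senses: endothelial RNA responding to anything that differs between two sera. If passage through the heart changed nothing, we would expect each pair to match, leaving few or no corrected hits. Systemic inflammation and circulating drugs reach both sampling sites, and serum starvation affects all wells, so these largely cancel.

What else could separate a pair? Sinus blood normally differs in metabolites, and drawing it through a catheter can activate platelets. But our stable angina controls share that physiology and sampling. Clotting also releases platelet mediators into both sera, which would more likely mask a gradient than create one. To explain our result, handling would have to differ by site specifically in acute patients, which is unlikely if both groups are sampled alike, before any intervention.

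So we can conclude that, in these acute patients, blood crossing the heart acquires an altered ability to regulate endothelial genes, including inflammatory ones, beyond that seen in stable angina. If adhesion and chemokine transcripts are higher with sinus serum, net cardiac release of activating factors is the likeliest explanation. We haven't identified those factors, distinguished plaque from injured myocardium or activated blood cells as their source, or shown that they caused the event.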